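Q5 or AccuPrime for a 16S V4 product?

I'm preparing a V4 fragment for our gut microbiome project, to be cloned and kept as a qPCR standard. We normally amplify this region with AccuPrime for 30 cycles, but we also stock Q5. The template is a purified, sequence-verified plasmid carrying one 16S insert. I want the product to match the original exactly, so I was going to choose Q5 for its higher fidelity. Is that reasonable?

Yes, use Q5.

Fidelity becomes a poor guide when you amplify 16S from a mixed community. There, an unfinished copy of one organism's gene can prime on another's and produce a chimera. Very accurate enzymes can make plenty of these, and software removes them less successfully than base errors, so you would compare enzymes by measuring chimeras in a mock community.

Your template, however, is one plasmid with one insert. An unfinished strand that anneals to another copy finds the same sequence and is completed correctly. There is no second parent, so a mock comparison would add nothing. Your concern is a miscopied base becoming fixed in the clone, which is exactly what fidelity describes.

Follow the usual Q5 protocol, with the annealing temperature from the manufacturer's calculator. About 1 ng of plasmid and 20 to 25 cycles should be ample. Confirm a single band and purify it. Q5 leaves blunt ends, so use a compatible cloning method. Sanger sequence a few clones across the whole insert and keep one that matches.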